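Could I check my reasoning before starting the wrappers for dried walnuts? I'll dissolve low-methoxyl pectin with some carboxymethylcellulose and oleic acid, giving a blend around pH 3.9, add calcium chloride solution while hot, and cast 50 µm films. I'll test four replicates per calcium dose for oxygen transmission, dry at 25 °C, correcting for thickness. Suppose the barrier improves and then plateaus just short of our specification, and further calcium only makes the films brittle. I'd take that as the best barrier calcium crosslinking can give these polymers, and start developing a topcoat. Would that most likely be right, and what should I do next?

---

A plateau shows that something has become limiting, but that need not be the crosslinking capacity of the polymers. Measurement noise and thickness variation are reasonably covered by replication and correction, and dry testing removes plasticization by humidity. Cracking could conceal gains at the highest doses, though it would less readily explain a level response before brittleness begins.

The number of available binding sites is more suspect. Calcium bridges ionized carboxyl groups. Pectin has an apparent pKa of roughly 3.5 to 4, and carboxymethylcellulose roughly 4 to 4.5. At pH 3.9, only about half to two thirds of the free pectin carboxyls and perhaps a third of the cellulose ones are charged. Calcium can displace some protons, but that lowers the pH further and opposes additional binding. Pectin junctions also need runs of adjacent charged residues, so partial protonation can cost more than those fractions suggest. Extra calcium chloride could then remain largely as salt, giving brittleness without a better barrier.

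At pH 5 to 5.5, roughly nine tenths of the groups would be ionized. Going much higher invites chain cleavage in hot pectin and conversion of oleic acid into calcium soaps. More crosslinks do not guarantee lower permeability, because dry polysaccharides already pack tightly through hydrogen bonding and oxygen may travel preferentially through the oil droplets. However, the assumed shortfall is small, so even a modest gain would suffice.

The plateau should therefore be read as the limit at pH 3.9, with a substantial chance that it is not the best these polymers can give. Before developing a topcoat, repeat a short calcium series at about pH 5.2 alongside the original blend. Check the pH after adding calcium, and add it slowly with brief heating to avoid premature gel lumps. If that series also levels off short of specification, the topcoat is justified.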